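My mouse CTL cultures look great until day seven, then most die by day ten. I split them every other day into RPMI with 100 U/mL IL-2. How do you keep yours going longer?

That's about the normal lifespan of mouse effectors in IL-2, so either restimulate them or change cytokine. For more CTLs, restimulate around day seven with irradiated, peptide-pulsed splenocytes, roughly five per T cell, and repeat weekly. For polyclonal cells, use CD3/CD28 beads for a day or two.

For survival alone, switch to IL-15 at 10 to 20 ng/mL from day three, accepting more memory-like cells with less immediate killing.

They may also be starving between splits. Dilute daily to about 0.5 million/mL with fresh IL-2, and make sure the medium contains 50 µM 2-mercaptoethanol. Yellow medium before the crash points to crowding.

Try the three approaches side by side on one culture. If you just need killers on particular days, staggered weekly cultures are easier.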